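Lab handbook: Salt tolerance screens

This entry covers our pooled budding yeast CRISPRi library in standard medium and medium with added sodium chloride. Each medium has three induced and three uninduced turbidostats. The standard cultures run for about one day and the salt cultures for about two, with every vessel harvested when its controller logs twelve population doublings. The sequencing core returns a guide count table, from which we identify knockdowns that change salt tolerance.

1. Record the doublings from the controller logs. When conditions run for different numbers of generations, fold changes may scale nonlinearly and need aligning before comparison. Here every vessel completes twelve, so the ordinary analysis applies despite the different run times.
2. Remove guides with poor uninduced coverage, because their baselines are too noisy to support a ratio.
3. Give DESeq2 the raw counts and fit ~ medium * induced. The interaction measures how salt changes the effect of knockdown. Do not align strain doublings with LOESS first, since there is no generation mismatch to repair and doing so could erase a real, broad response to salt.
4. Test the interaction with lfcThreshold=1 and adjusted P below 0.05. This asks for evidence that the knockdown's effect on abundance differs more than twofold between media.
5. Flag guides that fall to nearly zero reads in both media, because their counts cannot show which defect is worse.
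6. Measure growth curves for the leading strains individually, since pooled scores only describe growth relative to competitors.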